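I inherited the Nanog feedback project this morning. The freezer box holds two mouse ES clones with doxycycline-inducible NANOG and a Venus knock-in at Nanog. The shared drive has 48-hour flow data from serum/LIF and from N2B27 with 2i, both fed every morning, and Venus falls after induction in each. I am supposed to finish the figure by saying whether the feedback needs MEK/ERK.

I need cells whose ERK stays off for two days, and nothing here shows that. CHIR99021 lets phospho-ERK come back roughly 8 hours after feeding, even in uninduced cells with 1 µM PD0325901. Those 2i cultures could have been signaling every night.

My real test is therefore PD alone in serum/LIF, which should maintain suppression and remove the autorepression that 2i leaves intact. Not every lab finds this, so I must check both clones.

I'll allow two passages in serum/LIF with neither drug, PD, CHIR, or both, and carry the N2B27 cultures along. I'll blot phospho-ERK and total ERK at 1, 4, 8, 12, 16, and 24 hours after each feed, loading PD beside 2i. The late samples matter most.

Each medium gets an induction check and three biological replicates with and without doxycycline. I'll score 1 − (induced/uninduced) on background-subtracted Venus medians.

If repression goes only where phospho-ERK stays down, I'll call it dependent and cross-check with 2 µM SU5402, leaving CHIR out.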